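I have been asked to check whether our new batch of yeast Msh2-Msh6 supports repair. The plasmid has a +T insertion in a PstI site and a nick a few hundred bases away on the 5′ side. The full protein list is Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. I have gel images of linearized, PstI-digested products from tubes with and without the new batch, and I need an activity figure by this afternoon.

My first thought is to subtract the lane without Msh2-Msh6. Could that mislead me? It does when Mlh1-Pms1 incises beside the extra T and PstI nicks the opposite strand, giving fragments without synthesis. That calls for a polymerase-free blank. But my mix has no Mlh1-Pms1, and the starting nick is distant. Polymerase ε also doesn't displace strands, so I needn't use F337A to avoid the inflated background possible with δ.

The ordinary comparison stands. I'll calculate 100 × fragments / (fragments + full-length linear DNA) for both lanes and report the difference.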